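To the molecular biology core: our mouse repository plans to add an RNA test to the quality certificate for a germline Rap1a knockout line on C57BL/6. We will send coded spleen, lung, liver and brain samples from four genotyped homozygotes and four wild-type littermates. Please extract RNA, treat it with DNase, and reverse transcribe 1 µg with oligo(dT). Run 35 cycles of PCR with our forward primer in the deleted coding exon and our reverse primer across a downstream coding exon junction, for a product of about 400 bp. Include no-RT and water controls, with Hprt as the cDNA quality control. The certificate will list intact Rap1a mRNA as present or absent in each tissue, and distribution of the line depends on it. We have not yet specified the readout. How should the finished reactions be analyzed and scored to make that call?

A present or absent call on a 400 bp product would ordinarily send me straight to an agarose gel. The deleted allele lacks the forward primer site, so even a stable shortened transcript should give nothing. What I need to decide is whether a band of that size could come only from intact Rap1a mRNA.

Genomic DNA seems well covered by DNase, the junction primer and the no-RT reactions. Water controls address contaminated reagents, and Hprt should expose a knockout sample that looks negative merely because its cDNA is poor.

However, the knockout removes sequence at one locus, while the primers sample everything transcribed. Rap1b is a close relative and remains intact. Any processed copies of Rap1a elsewhere in the genome would also survive, carrying both the deleted exon and the already joined downstream exons. If transcribed and polyadenylated, such a copy could give a product of the same size that depends on reverse transcription. All the controls would pass. I would also expect weaker templates to show up more readily in knockouts, where no true target competes with them over 35 cycles.

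I cannot say whether these primers will do that without their sequences, but the risk is credible enough that I would not block distribution on band size. A melting curve might not separate near-identical products either. Reading the sequence between the primers should, and it costs little.

I would therefore run all reactions on a gel, then Sanger sequence every band near 400 bp in both directions while the samples remain coded. I would align the reads against the whole C57BL/6 genome and judge them at bases that distinguish Rap1a from Rap1b and any retrocopies.

With clean negative controls, I would score a sample present when its product carries the bases specific to Rap1a. I would score it absent when there is no band, or only a product assigned to another locus, provided Hprt amplifies and the matching wild-type tissue yields verified Rap1a. Mixed or unreadable traces would remain unresolved until the products were cloned and sequenced, and only resolved calls would go on the certificate.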